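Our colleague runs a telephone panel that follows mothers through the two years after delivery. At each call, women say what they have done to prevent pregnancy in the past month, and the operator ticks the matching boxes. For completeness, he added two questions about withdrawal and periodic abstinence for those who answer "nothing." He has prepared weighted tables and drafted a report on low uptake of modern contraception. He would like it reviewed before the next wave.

The report cannot yet support its conclusion, because the script assumes that mothers volunteer all modern use. Asking by name can raise modern prevalence by anything from a couple of points to ten or more. In some places, reported implant and injectable use doubles. Condoms, emergency contraception and lactational amenorrhea can also be missed. Perhaps an implant fitted months ago does not feel like doing something now, though that explanation is untested.

The essential repair is to have operators describe and ask about every method a mother has not mentioned. This applies both to mothers who say "nothing" and to those who name a method straight away.

He should retain the past month throughout, save volunteered and prompted answers in separate fields, and settle the classification beforehand, with only withdrawal and periodic abstinence counted as traditional.

Within the new wave, he should compute weighted shares for modern use only (M), traditional use only (T), both (C) and neither, before and after prompts. Modern use gains ΔM + ΔC. Traditional use gains ΔT when each mother is assigned her most effective method, and ΔT + ΔC when every method counts. He should declare a primary rule and report both in percentage points. Modern gains will probably lead under the first rule and can rival traditional gains under the second.

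Next, he should confirm that nonuse falls by ΔM + ΔC + ΔT and cross-tabulate the two classifications to distinguish newly found users from those adding a method. Comparisons with earlier waves need matching questions, or better reporting will look like new uptake.

Experience with prompting is mixed, and some extra answers may be overreports. He should pilot the script by telephone, inspect each method by area, and follow up large implant or injectable gains by comparing operators and requesting insertion or injection dates.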